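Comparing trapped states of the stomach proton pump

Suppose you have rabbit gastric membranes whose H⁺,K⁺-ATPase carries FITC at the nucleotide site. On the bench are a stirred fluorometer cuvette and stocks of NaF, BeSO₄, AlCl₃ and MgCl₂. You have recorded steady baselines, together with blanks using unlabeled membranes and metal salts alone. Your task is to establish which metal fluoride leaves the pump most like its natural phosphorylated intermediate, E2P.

Although it is tempting to rank all three responses, put the aluminum stock aside. At 1 mM AlCl₃ with 4 mM NaF, FITC suffers heavy, apparently nonspecific quenching that can pass for a separate conformation. Your blanks would miss it, since one lacks dye and the other lacks the fluoride complex.

Prepare three cuvettes with about 7 µg/mL membranes in potassium-free buffer containing 1 mM MgCl₂, at pH 7.0 and 37 °C. Excite at 495 nm and read at 515 nm.

| Addition | Expected response |
|---|---|
| 5 mM MgCl₂, 5 mM phosphate (true E2P) | Rise near 8% |
| 1 mM BeSO₄, 4 mM NaF | Rapid rise near 7% |
| 5 mM MgCl₂, 10 mM NaF | Slow fall near 8% |

Allow the last reaction at least nine minutes. Calculate 100 × (plateau − baseline)/baseline, allowing for dilution and drift, and judge each analog by its agreement with true E2P. A match concerns the cytoplasmic domains and does not establish whether the luminal gate is open. Examine the aluminum state structurally or through radiolabeled antagonist binding.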